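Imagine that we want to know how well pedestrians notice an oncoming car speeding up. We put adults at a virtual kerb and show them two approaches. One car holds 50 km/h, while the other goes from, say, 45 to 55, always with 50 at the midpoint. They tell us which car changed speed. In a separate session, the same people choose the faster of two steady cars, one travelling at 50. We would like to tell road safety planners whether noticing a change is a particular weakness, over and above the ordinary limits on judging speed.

Now, what number describes that trial? Most of you will say ten, since the car gained ten kilometres per hour. But put the cars side by side. They are five apart at the beginning and five apart at the end. A pedestrian could answer correctly from that gap without ever seeing a change, and with approaching objects and a fixed standard, such a comparison is most likely what people use.

Write down ten, and you make that pedestrian look twice as bad as in the steady session. Even someone who efficiently compares the changes, with the same independent noise on each speed estimate, looks about 1.4 times worse.

So plot accuracy against final speed minus 50 for both sessions. Find each curve's 75% point, divide the change threshold by the steady threshold, and put a confidence interval on the ratio. Show the total gain in speed too, clearly marked as a second analysis.

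A ratio of one won't certify equal sensitivity, because poor use of the change can land there too. Tell the planners you have found a particular weakness only if the whole interval clears one.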